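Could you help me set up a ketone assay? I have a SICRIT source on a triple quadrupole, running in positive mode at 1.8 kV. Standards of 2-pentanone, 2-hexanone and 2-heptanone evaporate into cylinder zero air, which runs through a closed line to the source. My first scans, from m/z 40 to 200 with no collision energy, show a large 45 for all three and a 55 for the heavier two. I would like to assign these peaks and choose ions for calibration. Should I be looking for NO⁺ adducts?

Add water to your carrier before choosing calibration ions. With only a few ppm of water, this source can still ionise mainly by proton transfer, but from an ion at m/z 29, probably N₂H⁺. NO⁺ is present, yet its adducts are a poor guide to the spectrum.

The energy released is the proton affinity of the ketone minus that of the donor's neutral base. Small ketones lie at about 810–840 kJ/mol and N₂ at 494, leaving roughly 320–350. That can break nearly all the MH⁺ without collision energy, which would explain your 45 (C₂H₅O⁺) and 55 (C₄H₇⁺). Water's affinity is 691, so H₃O⁺ releases only 120–150.

1. Scan a blank from about m/z 10, since your present range hides the reagent ions. Peaks at 29, 30 and 32 indicate dry chemistry, while 37 and 55 indicate water clusters. Never assign 55 without this context.
2. Bubble about three quarters of the inlet flow through pure water, wait at least eight minutes and hold the humidity constant. Calibrate on MH⁺ at 87, 101 and 115, watching the hydrates 18 higher. Total signal may rise tenfold or more.
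3. Return to dry gas at the same source settings and let the reagent ions stabilise. These less sensitive spectra can distinguish isomers, but keep their references separate.
4. Compare them with collision-induced dissociation of MH⁺ made in humid gas, starting near 20 V in argon. Shared major fragments and a weak McLafferty ion at 58 support dissociative protonation.
5. Select 29 and react it with CO₂ in the collision cell at zero collision energy. CO₂ (541 kJ/mol) takes a proton from N₂H⁺ but cannot take one from CO (594). A product at 45 therefore supports N₂H⁺, although some HCO⁺ could remain.

The mechanism is inferred from limited evidence, so repeat these checks if you change voltages, humidity or compound class.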